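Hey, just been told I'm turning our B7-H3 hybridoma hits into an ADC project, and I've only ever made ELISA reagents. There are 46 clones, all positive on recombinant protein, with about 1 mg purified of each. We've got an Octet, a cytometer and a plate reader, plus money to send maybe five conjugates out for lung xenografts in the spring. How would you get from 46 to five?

Select mainly on specific cell binding and internalization, which ELISA binding predicts poorly, and keep a spread of affinities. A moderate-affinity, fast-dissociating clone can kill no better than isotype in culture yet do best in mice, probably because tight binders get trapped near vessels and clear faster. That's uncertain for B7-H3, so send both kinds.

Start with flow on a B7-H3-positive lung line, ideally your xenograft line, and a matched knockout. Screen all 46 at 10 µg/mL, then titrate the specific binders from about 500 nM. Test those for internalization with a pH-sensitive uptake dye, including isotype and knockout controls.

Put the internalizers on the Octet for affinities, off-rates, epitope bins, and binding to cynomolgus and mouse B7-H3. Check both human forms, 4Ig and 2Ig, remembering that 4Ig dominates on cells. All this should use under 200 µg per clone.

Pick about eight across several bins and affinities, sequence them and order 20 to 30 mg each as human IgG1 chimeras, since your milligram won't cover animal work. Have them conjugated with one established linker-payload at matched loading. I'd use deruxtecan, which has clinical precedent against B7-H3 in lung cancer. Read CellTiter-Glo at five days, with isotype and knockout controls, to gauge payload sensitivity and background killing. Choose the finalists on retained specific binding and at least 95% monomer by SEC, including one or two moderate binders even if they kill poorly, and making one of your five a nonbinding control ADC. Ask for xenograft doses stepped down about threefold and six to seven weeks of follow-up, since high doses and short studies hide differences.

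Freeze backup hybridoma vials and book expression and conjugation now, because together they can take three months.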